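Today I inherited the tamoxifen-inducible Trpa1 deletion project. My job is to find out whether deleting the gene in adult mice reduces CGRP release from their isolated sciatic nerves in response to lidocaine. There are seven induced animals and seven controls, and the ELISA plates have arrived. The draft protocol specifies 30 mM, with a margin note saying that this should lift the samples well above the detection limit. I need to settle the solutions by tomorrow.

Turning up the agonist is the natural way to get more signal, but here it would shrink my control response and could wipe out the comparison. At 30 mM, lidocaine also releases CGRP without TRPA1 or TRPV1, partly by mobilising calcium inside the nerve. A perfect deletion might look like a failed induction.

I am changing the protocol to 10 mM for every nerve. That means 2.89 mg/mL of the hydrochloride monohydrate in carbogen-gassed synthetic interstitial fluid, with 1.5 mM calcium, at pH 7.4. After a 30-minute wash at 32°C, each nerve gets a single run of buffer, buffer, lidocaine and buffer, five minutes each at the same temperature. I will subtract the second reading from the third and use a Mann–Whitney test.

Complete deletion should leave less than a tenth of control release, and incomplete recombination should leave more. I cannot call 10 mM optimal, as the evidence spans just two concentrations. If a control nerve is left over, I will check that removing calcium silences its response.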